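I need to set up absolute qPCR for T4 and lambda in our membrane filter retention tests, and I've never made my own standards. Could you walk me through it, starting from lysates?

I'd use purified PCR products as standards, since Qubit appears to under-read T4's glucosylated DNA about threefold, so genomic standards could make you underestimate copies. PCR products are unmodified and read normally. Choose an 80 to 150 bp single-copy target for each phage, such as the major capsid gene, plus outer primers giving about 500 bp around it.

Clear and 0.22 µm filter each lysate, dilute 1:100 in water, and heat at 95 °C for 10 minutes. Amplify 2 µL with the outer primers, confirm a single band, column purify and measure by Qubit. Copies/µL equals ng/µL × 9.1 × 10^11 divided by length in bp.

Make tenfold dilutions from 10^7 to 10 copies per reaction in low-bind tubes, using low-EDTA TE with 10 ng/µL carrier tRNA. Run triplicates and no-template controls, starting with 300 nM primers and 40 cycles of 95 °C for 15 seconds and 60 °C for 60 seconds. Aim for 90 to 110% efficiency and R² above 0.99. Freeze stock aliquots and handle them away from permeates.

Treat feed and permeate with DNase I for 30 minutes at 37 °C, then add EDTA and extract identically, because free DNA can pass the membrane and understate retention. Spike a permeate extract to check inhibition, and compare once with plaque counts, expecting more genomes than PFU. Report log10(feed/permeate), using your detection limit to give a minimum for negative permeates.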